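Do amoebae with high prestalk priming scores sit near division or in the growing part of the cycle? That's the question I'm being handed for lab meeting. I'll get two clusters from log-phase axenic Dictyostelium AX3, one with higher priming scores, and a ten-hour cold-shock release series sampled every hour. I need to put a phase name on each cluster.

Growth markers from freely cycling AX3 match genes peaking about 3 h after release, whereas cytokinesis markers match 5–7 h, before division two. If I equated the tidy first division with M/S, I could get the priming answer backwards. I'll trace both marker sets across all ten hours beside division counts, since the idea that few cytokinesis markers rise early hangs on one unquantified series. My working labels will be late G2/M/S for 5–7 h and growth for 3 h, pending PCNA reporter staging with time since division.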